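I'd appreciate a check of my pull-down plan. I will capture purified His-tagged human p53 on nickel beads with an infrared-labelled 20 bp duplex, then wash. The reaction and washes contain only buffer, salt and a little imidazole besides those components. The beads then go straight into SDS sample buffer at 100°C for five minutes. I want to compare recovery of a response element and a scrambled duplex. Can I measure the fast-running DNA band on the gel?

Yes, measure the free probe band. The circumstance in which DNA stays with p53 on an SDS gel is mild glutaraldehyde fixation followed by a cold run, when short duplexes appear at the tetramer and its multiples. Your complexes meet no cross-linker and are boiled in SDS. Neither cross-links nor folded protein remain to hold the duplex, so it will be released and p53 will run mainly as monomer.

Use equal amounts of protein, beads and probe for the two duplexes, and wash them identically. Include beads without p53 for each probe to measure background sticking. Load a dilution series of each input, boiled in the same buffer, so that differences in labelling or strand separation are accounted for.

Stop the gel while the small DNA is still on it, and scan within the detector's linear range. Then stain to confirm that similar amounts of p53 were captured. Subtract the bead background, express the free probe signal as a fraction of its input, and compare the two recoveries as planned.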